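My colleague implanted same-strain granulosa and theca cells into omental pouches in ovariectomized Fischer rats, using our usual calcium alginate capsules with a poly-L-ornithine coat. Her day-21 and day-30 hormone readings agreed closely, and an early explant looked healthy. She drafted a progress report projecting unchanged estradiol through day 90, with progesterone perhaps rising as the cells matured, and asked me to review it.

Extending an early plateau is customary, but it ignores changes in the gel. Estradiol may start sinking at days 40-60 while progesterone stays flat, FSH and LH remain low, and explants remain viable with little scarring. This varies inexplicably among laboratories, so she should replace her projection with weekly estradiol measurements through day 90, keeping the other assays.

Should only estradiol sink, her first suspect should be the alginate, possibly calcifying, before luteinization. She should then stain for mineral and compare calcium with strontium crosslinking, a lightly tested remedy that may avert both deposits and hormone loss.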